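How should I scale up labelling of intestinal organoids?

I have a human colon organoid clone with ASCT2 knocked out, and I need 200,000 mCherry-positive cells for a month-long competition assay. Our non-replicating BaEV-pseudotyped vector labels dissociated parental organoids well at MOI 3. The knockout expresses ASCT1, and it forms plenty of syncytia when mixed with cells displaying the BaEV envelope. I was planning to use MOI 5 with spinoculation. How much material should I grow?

Best answer: Your evidence that the knockout will take up vector is a fusion assay, and fusion does not predict vector entry. Human ASCT1 can give strong fusion with the BaEV envelope while supporting a thousandfold lower effective titre than ASCT2, or worse. Your parental result mostly reflects ASCT2. Raising the MOI to 5 will not close that gap, and spinoculation is likely to add only severalfold.

The best fix is to put mCherry in a VSV-G vector, because you only need a lasting label. A tracking dye would dilute out over a month. If you have to keep BaEV, do the following before growing a large batch.

1. Test several doses, such as MOI 1, 3 and 10, on this exact clone. Include parental and untransduced cells and, if available, an ASCT1/ASCT2 double knockout to measure background.
2. Treat every sample identically. Spinoculation can raise background to around 0.1%, which could be as large as your signal.
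3. Acquire enough events to count about 100 positives. At 0.1%, that means 100,000 cells.
4. Subtract background to obtain the positive fraction f, and calculate relative efficiency as r = −ln(1 − f)/MOI.
5. Predict your working dose with f = 1 − exp(−r × MOI), staying inside the range you tested.
6. Calculate sorter input as yield ÷ (f × recovery). If f were 0.002 and you recovered half, you would need 200 million dissociated cells.
7. If that exceeds your culture capacity, vector supply or sorter time, change envelope or sort a few cells and expand them. Recheck both transporters afterwards, because rare positives may be unrepresentative, and any contaminating ASCT2-positive cells would be strongly enriched.

The size of the penalty is known from only a few engineered cell clones. Treat it as an order-of-magnitude warning and base the organoid numbers on your pilot.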